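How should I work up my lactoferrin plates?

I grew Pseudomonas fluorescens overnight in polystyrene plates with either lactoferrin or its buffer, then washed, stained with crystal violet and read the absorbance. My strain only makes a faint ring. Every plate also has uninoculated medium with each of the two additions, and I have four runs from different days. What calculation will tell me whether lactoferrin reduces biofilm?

Best answer: Use uninoculated medium with buffer as the blank for both cultures. Giving the treated culture its own lactoferrin blank assumes that the protein holds equal dye with and without bacteria. Protein can stain more in sterile medium than in a culture, so that subtraction can manufacture inhibition. Nobody knows how common this is, so plot your four raw groups first.

Average the replicate wells, calculate D = treated culture − buffer culture for each day, and test those four differences against zero. Separately, report the interference, I = sterile lactoferrin − sterile buffer. If sterile lactoferrin clearly outstains the treated culture, it cannot be that culture's background, and clipping negatives to zero fixes nothing. A lower reading does not justify subtraction either.

If anywhere from none to all of I persists in culture, the effect lies between D − I and D, apart from sampling error. Extra dye cannot explain a clearly negative D. Near zero means no detectable change in staining, and a positive D below I could be an artefact.

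Finally, confirm that your faint ring reads clearly above sterile buffer, and settle doubtful results by microscopy.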